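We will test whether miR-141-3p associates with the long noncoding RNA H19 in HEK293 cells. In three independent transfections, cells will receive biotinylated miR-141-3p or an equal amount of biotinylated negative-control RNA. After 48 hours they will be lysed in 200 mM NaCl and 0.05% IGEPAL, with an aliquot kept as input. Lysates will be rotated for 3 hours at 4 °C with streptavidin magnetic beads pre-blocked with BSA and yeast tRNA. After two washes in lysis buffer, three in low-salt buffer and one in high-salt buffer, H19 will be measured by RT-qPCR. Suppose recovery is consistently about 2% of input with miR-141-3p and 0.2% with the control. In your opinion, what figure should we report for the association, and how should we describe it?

It helps to follow H19 from the cell to the PCR tube. Some stays in the lysis debris, some is in the lysate but unbound to your probe, and some bound material is lost during capture, washing and extraction. H19 paired with endogenous miRNA is never captured, and some may be degraded after targeting. Your 2% is therefore an operational recovery, and it cannot tell you what fraction of H19 is occupied in cells. Those losses mostly reduce yield, and would not readily create a tenfold difference.

Could H19 reach the final tube simply by sticking to beads, biotin or any short RNA? Some will, but your control has the same beads, label, RNA amount and washes, and puts that background at about 0.2%. To explain the result, sticking would have to be ten times greater with miR-141-3p. That is unlikely with blocked beads and six washes, including high salt. Expressing each recovery against its own input also accounts for any change in H19 abundance after transfection.

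The other route is association after lysis, since excess probe and H19 share a tube for three hours. This could contribute appreciably, and transfection also raises the miRNA above its natural level. Both limit what you can say about endogenous binding, but neither undoes the selective recovery you measured.

I would report approximately tenfold enrichment of H19 over the negative control, giving both recoveries, corrected for the input aliquot size, and the spread of the three ratios. You could write: "H19 was enriched about tenfold in biotinylated miR-141-3p pull-downs from transfected HEK293 cells relative to control RNA (2% versus 0.2% of input; three independent transfections)." That supports an association under these conditions. A further claim of direct pairing at a particular site would need seed or binding-site mutants.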